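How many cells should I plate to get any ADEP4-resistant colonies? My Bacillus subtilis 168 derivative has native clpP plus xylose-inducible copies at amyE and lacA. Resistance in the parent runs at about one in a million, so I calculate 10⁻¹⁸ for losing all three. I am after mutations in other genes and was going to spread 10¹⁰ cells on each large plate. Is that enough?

It is probably far too many. Budget for the single-copy frequency until a pilot shows otherwise: 10¹⁰ cells × 10⁻⁶ gives about 10,000 colonies per plate.

Cubing the frequency assumes that mutations are recessive. ClpP works as two stacked rings, and even a routine missense change that spoils assembly can lock good subunits into inactive mixed rings. You cannot treat such dominant alleles as rare exceptions.

Three genes also do not mean three equal shares. The drug induces the native promoter, so that copy can supply most of the protein during selection. Compare ClpP levels in both strains, with and without xylose, each with and without ADEP4.

Then spread 10⁷ to 10⁸ cells per plate from independent cultures, alongside the parent. Measure minimal inhibitory concentrations over a wide range, using inocula well below 10⁶ cells. High resistance suggests the most expressed copy, and intermediate resistance suggests a weaker one. Sequence each copy and promoter separately before ordering genomes.

The evidence for this behavior is narrow, so let your pilot decide. If the frequency is unchanged, rethink the strain.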